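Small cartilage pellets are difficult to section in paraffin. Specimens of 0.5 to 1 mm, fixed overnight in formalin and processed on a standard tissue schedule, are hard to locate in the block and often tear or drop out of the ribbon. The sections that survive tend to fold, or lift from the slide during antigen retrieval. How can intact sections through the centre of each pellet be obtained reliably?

The most reliable approach is to stain the pellets, pre-embed them in agarose and process them on a short schedule. A standard run overdehydrates such small specimens, which is the likeliest cause of tearing and dropout.

1. Fix for two to four hours in neutral buffered formalin, although overnight is acceptable. Tint briefly with eosin, and add a little to the processor's last alcohol to keep the colour.
2. Settle several similarly sized pellets on the floor of a mould so that their centres share a plane. Blot away liquid, cover with 2% agarose or HistoGel at about 55°C, and trim to 2 to 3 mm thick once set.
3. Process for 20 to 30 minutes per station through graded alcohols, two xylenes and three waxes at no more than 60°C. Embed pellet side down.
4. Chill the block on wet ice for 10 to 15 minutes and cut at 5 µm with a fresh blade. Collect numbered serial sections from first contact. The centre lies roughly 200 to 500 µm in, where the profile is widest.
5. Float at 40 to 42°C until flat. If folds persist, float first on room-temperature 20% ethanol.
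6. Mount on charged slides, drain upright, dry overnight at 37°C and bake for an hour at 60°C. Trapped water is a common cause of lifting.
7. Avoid boiling retrieval. For collagens, try 0.1% pepsin in 10 mM HCl for 15 to 30 minutes at 37°C, with hyaluronidase if staining is weak. Where heat is needed, try pH 6 citrate at 60 to 65°C overnight.

Test the schedule on spare pellets first. Hard, shattering pellets need less dehydration or a longer soak on ice, whereas soft centres or shrunken agarose need longer dehydration and infiltration.

If sections still fail, equilibrate fixed pellets in 30% sucrose overnight, embed in OCT and cut 8 to 10 µm cryosections, which often need no heat retrieval.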